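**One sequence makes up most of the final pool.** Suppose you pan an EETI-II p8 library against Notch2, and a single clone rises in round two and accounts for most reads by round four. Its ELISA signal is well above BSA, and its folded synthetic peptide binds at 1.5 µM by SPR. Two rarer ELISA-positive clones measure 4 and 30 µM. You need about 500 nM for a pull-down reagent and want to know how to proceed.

Nothing needs fixing. Take the dominant clone into ordinary affinity maturation.

Dominance calls for special handling when the leading clone fails ELISA and SPR and all the confirmed hits are weak, at tens of micromolar or worse. Insisting on a positive screen can then throw away a faint binder that could improve greatly. Your leading clone passes both assays and lies within about threefold of the goal. The standard screen already keeps it, and its binding as a free peptide makes a separate phage recovery test unnecessary.

1. Rank the confirmed hits by SPR affinity. Choose the 1.5 µM clone as the parent on that basis, keep the 4 µM clone as a backup, and archive the 30 µM clone.

2. Build your usual maturation library. A common choice is soft randomization of the selected loops, using 70% parental base and 10% of each other base at every nucleotide position. This changes each residue about half the time. Hold the cysteines fixed.

3. Display the library in the format you normally use for affinity selection, such as monovalent p3.

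4. Pan for several rounds against Notch2, lowering the target concentration and increasing the washing as you go.

5. Pick individual clones, screen them by ELISA against Notch2 and BSA, and sequence those with clear target-specific signals.

6. Synthesize and fold several distinct variants. Measure them by SPR in the same session as the parent, so that the values are directly comparable.

Choose a variant that binds at 500 nM or tighter, and use it to prepare the pull-down reagent.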